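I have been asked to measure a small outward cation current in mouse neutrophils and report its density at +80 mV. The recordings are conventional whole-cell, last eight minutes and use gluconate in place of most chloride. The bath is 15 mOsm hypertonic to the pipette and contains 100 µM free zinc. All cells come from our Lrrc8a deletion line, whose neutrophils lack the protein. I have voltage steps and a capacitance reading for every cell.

Can I take the outward current as cationic with these solutions? In ordinary neutrophils I could not. Pipette dialysis turns on the swelling-activated anion current even in a mildly hypertonic bath, and gluconate passes through it about a sixth as readily as chloride. A small cation signal would then need a blocker such as NPPB, or a perforated patch.

These neutrophils, however, have no LRRC8A, and that subunit is essential to the channel. Dialysis has no such conductance to activate here. Adding NPPB would risk altering my cation current without removing that source of error, so chloride replacement is adequate. The zinc already takes care of proton current.

I will analyze the recordings as planned. I will discard cells with unstable seals or access, correct the voltages for the junction potential, and subtract linear leak. Then I will read the steady current at +80 mV and divide it by each cell's capacitance. The report will give the densities in pA/pF, grouped by mouse, with the genotype stated.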